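Two molecules can cover the same distance in a gel for quite different reasons, and the gel won't say which one it is showing.

In brain extracts, amyloid precursor protein loses only a small piece on being secreted, and attached sugars blur the difference. A band labelled "secreted" may therefore include the intact protein.

In yeast cultures the disguise is reversed. A secreted, disordered protein can lose much of its chain, yet carry enough sugar to run high and be labelled "intact". Both labels come from expectation.

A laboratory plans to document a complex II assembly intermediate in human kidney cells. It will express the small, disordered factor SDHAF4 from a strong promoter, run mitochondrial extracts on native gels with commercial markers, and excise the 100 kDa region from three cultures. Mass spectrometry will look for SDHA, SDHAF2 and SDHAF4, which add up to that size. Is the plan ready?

This slice has also been labelled in advance. Like the brain band, it can hold several species: free SDHA, SDHA–SDHAF2 and a cluster made solely of SDHAF4. Like the yeast fragment, the desired complex can run too high, near 150 kDa, although the probable reason here is disorder. Peptide analysis could find all three proteins while the real intermediate goes into the bin with the remaining gel.

The plan needs another step, especially as laboratories disagree about where these complexes run. Before cutting, check the migration of each purified protein across several dilutions, and of reconstituted SDHA–SDHAF2, SDHA–SDHAF4 and the three-protein complex. Verify those standards, keep them cold and run them beside the extract. Blot the full lanes for every component, then cut where the three-protein standard actually lies. Report an intermediate only if its members also precipitate together.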